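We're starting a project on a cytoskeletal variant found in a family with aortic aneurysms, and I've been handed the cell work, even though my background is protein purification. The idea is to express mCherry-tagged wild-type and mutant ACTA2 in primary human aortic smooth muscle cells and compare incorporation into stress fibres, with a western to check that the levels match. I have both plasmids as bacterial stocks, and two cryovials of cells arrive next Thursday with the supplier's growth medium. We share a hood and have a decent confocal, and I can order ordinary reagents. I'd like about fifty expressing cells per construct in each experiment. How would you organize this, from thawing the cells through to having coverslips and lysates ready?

I'd electroporate the cells, since primary aortic smooth muscle cells lipofect poorly without help. Arrange access to a Nucleofector or Neon now, and allow about three weeks from thawing.

- Before Thursday, make endotoxin-free midipreps and sequence both plasmids. Check that the tag is N-terminal with a flexible linker, as C-terminal tags disrupt actin.
- Thaw one vial at the supplier's density, change medium the next day and split at 80% confluence. Freeze early stocks and work below about passage 8.
- Pilot with the wild type using the manufacturer's smooth muscle program, starting around 500,000 cells and 2 µg DNA.
- For each experiment, include wild type, mutant and mock. Split each reaction between three fibronectin-coated #1.5 coverslips (about 30,000 cells each) and one 6-well well. Even 10% positives will comfortably give fifty cells.
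- At 48 h, fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton and stain with green phalloidin and DAPI. Avoid methanol, which ruins phalloidin staining.
- Lyse the matching well in 100 µL RIPA with protease inhibitors, adding SDS sample buffer without pelleting so you retain filamentous actin. Blot for mCherry (the fusion is about 70 kDa).

Without an electroporator, use Lipofectamine 3000 overnight (100 to 200 ng DNA per 24-well) with the TBK1/IKKε inhibitor MRT67307, since innate DNA sensing probably suppresses expression. Give every condition 2 to 5 µM from transfection until 24 h, then wash it out a day before harvest. Pilot with and without inhibitor, counting positive cells and checking that fibres look normal.

Score blind across three independent transfections, comparing cells of similar, modest brightness, since overexpression alone distorts fibres. If survival or expression stays poor, use lentivirus.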